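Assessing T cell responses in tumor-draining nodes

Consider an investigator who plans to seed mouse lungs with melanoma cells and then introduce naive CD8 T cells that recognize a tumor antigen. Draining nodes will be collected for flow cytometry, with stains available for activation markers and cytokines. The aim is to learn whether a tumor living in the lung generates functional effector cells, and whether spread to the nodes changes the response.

The most important choice is tumor age at transfer. Cells transferred one day after injection can make IFNγ well. Small, established nodules, however, can activate T cells yet yield few IFNγ producers, even when the tumor is stable and the nodes are tumor-free. The cause is unresolved. A simple early-versus-late comparison changes age and invasion together, and can wrongly blame invasion.

Inject 4 × 10^5 tumor cells intravenously, then transfer 2 × 10^6 dye-labeled T cells after 1, 7 or 14 days. Include unchallenged mice. Run a noninvasive line in parallel, because an aggressive one can invade during the day 7 assay, while remembering that the lines may differ in other respects. Five days after each transfer, measure division, IFNγ after peptide restimulation, and nodal tumor.

Findings vary among laboratories, so let your own day 7 group decide. IFNγ matching day 1 means the defect does not apply at that stage. Division with little IFNγ in tumor-free nodes means that conclusions about priming should rest on established tumors.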